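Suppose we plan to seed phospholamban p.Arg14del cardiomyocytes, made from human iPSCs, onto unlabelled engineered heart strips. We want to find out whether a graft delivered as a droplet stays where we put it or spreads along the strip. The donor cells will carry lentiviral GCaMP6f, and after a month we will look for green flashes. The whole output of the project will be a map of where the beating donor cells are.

Now, this mutation and a month of this sensor should make you pause. Prolonged GCaMP expression partly rescues engineered tissues made from such cells. They pull harder, and several of their stress markers fall. If you were asking how much sicker the mutant is than its control, labelling everything would give you too small an answer. You would need sensor-free tissues of both genotypes for that comparison, and a separate set for imaging.

But look at what we are going to report. It is a set of positions. A flash tells us that a donor cell is here, and we draw no conclusion about how diseased that cell is. There is no difference between genotypes anywhere in the analysis, so there is none for the sensor to shrink. Leaving the label out of half the grafts would simply give us grafts we couldn't see.

We therefore do the ordinary thing. Label all the donor preparations, image along the full length of each strip, and plot the flashing cells relative to the delivery site.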